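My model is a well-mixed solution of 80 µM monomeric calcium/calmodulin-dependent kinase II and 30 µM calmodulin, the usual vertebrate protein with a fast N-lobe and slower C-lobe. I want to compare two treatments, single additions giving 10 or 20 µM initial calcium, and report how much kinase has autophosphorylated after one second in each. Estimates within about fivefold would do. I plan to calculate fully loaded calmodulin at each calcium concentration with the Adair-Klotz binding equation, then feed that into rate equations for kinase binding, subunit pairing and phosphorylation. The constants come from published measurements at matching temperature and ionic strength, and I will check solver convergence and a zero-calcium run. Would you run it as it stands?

The constants match your conditions, and your checks should catch numerical trouble or activation without calcium, so let's look at what is in the solution. Thirty micromolar calmodulin provides 120 µM of calcium sites, and you add only 10 or 20 µM calcium, once. Adair-Klotz takes free calcium, which will fall far below those values. Even perfect packing could give only 2.5 or 5 µM fully loaded calmodulin.

We could fix that with a calcium balance, so would that be enough? Take rough half-saturation values of 3 µM for the C-lobe and 12 µM for the N-lobe, each binding cooperatively. With 10 µM total, free calcium settles a little above 1 µM. That gives around 4 µM calmodulin with a loaded C-lobe, but only about 1% of it also has a loaded N-lobe. The species you are keeping is outnumbered about a hundredfold by one you are dropping.

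That would be harmless if half-loaded calmodulin did nothing. But it can bind the kinase, and 80 µM kinase makes even weak binding count. Binding then tightens calmodulin's hold on calcium, so it can finish loading on the kinase, and partly loaded complexes can support some phosphorylation themselves. Calculating loading first and kinase binding afterwards misses both routes.

Timing adds another problem. The fast N-lobe catches calcium first and then gives it up to the slower C-lobe, while the kinase captures intermediates along the way. Once calcium is held in those complexes, redistribution can occupy a meaningful part of your one second, so I wouldn't assume equilibrium.

Might the errors fit within fivefold, or cancel between treatments? Phosphorylation needs two activated subunits to pair, so at low activation its rate goes roughly as their concentration squared. A threefold error there becomes about ninefold. Fully loaded calmodulin is also disproportionately scarcer at 10 µM than at 20 µM, so I would expect the ratio to be distorted too.

I wouldn't run it as it stands. Replace the Adair-Klotz step with rate equations for calcium binding to each lobe, on both free and kinase-bound calmodulin, conserving total calcium and letting partly loaded complexes pair and phosphorylate at their own rates.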